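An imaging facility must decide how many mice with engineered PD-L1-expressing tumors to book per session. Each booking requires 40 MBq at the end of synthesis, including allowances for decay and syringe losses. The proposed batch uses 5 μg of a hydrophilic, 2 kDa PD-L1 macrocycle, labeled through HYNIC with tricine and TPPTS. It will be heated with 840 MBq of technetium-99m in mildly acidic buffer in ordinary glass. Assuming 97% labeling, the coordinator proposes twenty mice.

Question 1. Does the labeling yield justify twenty bookings?

No. It describes only the sampled solution. Ordinary glass can retain over 80% of such a small preparation, even a hydrophilic one, leaving enough for four mice or fewer.

Question 2. What should be measured, and what would it reveal?

Label 5 and 15 μg in ordinary and silanized vials, twice each, at the working volume and temperature. Count every withdrawn solution and drained vial, then divide decay-corrected withdrawn activity by starting activity. I favor scarce adsorption sites as the explanation for such losses, but I would reconsider if the retained percentage stayed equally high as peptide mass rose.

Question 3. If little comes out, must the sessions shrink?

Try 15 μg in silanized glass first. Dividing 840 MBq by 7.5 nmol gives 112 GBq/μmol, inside this tracer's best range for tumor uptake, about 100–300. Keep that carrier, since purifying it away cuts uptake by about half. Then multiply 840 by measured recovery and labeled fraction, divide by 40, round down, and book that many mice.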